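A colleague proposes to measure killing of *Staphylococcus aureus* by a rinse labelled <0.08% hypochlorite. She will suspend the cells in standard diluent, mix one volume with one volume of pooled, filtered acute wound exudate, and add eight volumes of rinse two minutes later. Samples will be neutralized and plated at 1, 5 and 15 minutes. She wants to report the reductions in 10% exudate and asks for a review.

Survivor counts in these tests reflect both the rinse and the organic material that consumes its chlorine. Trouble arises with substitutes for exudate: low albumin exaggerates this rinse's killing by several log10, and albumin plus erythrocytes underplays it. Peptone broth with low albumin is the remedy in that case.

Her load, however, is acute exudate itself, so she will directly measure what the broth only approximates. Adding peptone would just introduce extra organic matter. She should keep the standard diluent, proceed as written and report killing in tenfold diluted acute exudate.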